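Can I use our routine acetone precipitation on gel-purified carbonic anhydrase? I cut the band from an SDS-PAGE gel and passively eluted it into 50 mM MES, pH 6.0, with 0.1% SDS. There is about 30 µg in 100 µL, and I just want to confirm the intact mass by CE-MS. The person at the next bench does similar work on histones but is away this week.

A hasty verdict would wrongly rule out acetone because this is a gel eluate. The trouble arises with histones in basic SDS buffer, where acetone can lose H1 and add +98 Da satellites, probably through base-promoted condensation. Those samples need trichloroacetic acid. Yours is carbonic anhydrase at pH 6.0, so go ahead.

Add 400 µL of cold acetone, hold at −20 °C for an hour, and spin at 16,000 × g for 10 minutes. Wash with cold acetone, air-dry, and dissolve in your normal sample solvent.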